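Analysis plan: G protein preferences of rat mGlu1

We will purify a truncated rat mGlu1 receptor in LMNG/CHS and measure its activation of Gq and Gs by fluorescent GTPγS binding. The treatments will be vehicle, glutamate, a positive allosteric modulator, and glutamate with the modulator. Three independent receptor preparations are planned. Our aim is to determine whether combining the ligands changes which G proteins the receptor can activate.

The governing rule is that any response lost under one treatment in detergent will be retested in lipid before we attribute the loss to the ligands.

This rule comes from the behavior of truncated human mGlu5. In LMNG/CHS, it activates Gs with VU0424465 alone but not with VU0424465 plus glutamate, while Gq remains responsive. In bicelles, that pair activates Gs. Whether rat mGlu1 behaves similarly is unsettled, but our three preparations could not expose such a dependence, since all would share one detergent.

1. We will reserve part of each preparation so that detergent and lipid can be compared using the same protein.
2. Initial assay conditions will be 20 nM receptor, 100 nM heterotrimer and 100 nM BODIPY-FL GTPγS, read for 10 minutes at 15 °C. A response will be the fluorescence increase above the matching vehicle control.
3. If a G protein responds to one ligand but not to the combination, we will repeat all four treatments with both G proteins, in detergent and in 12% DMPC:CHAPSO bicelles at 2.8:1.
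4. Because this recipe is only a starting point for mGlu1, we will confirm that glutamate stimulates Gq in it, using vehicle and receptor-free bicelle blanks for comparison.
5. If the missing response returns, we will reject complete exclusion. We will assess partial bias separately, comparing the Gs:Gq ratio for the combination with that for the active single ligand, both in bicelles.
6. If the response stays missing while the single ligand still elicits it in bicelles, we will report support for selectivity in the two environments tested.

Conclusions will apply to the purified construct. Until its lipid comparison is complete, each missing response will be entered in the results as "not detected in LMNG/CHS."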